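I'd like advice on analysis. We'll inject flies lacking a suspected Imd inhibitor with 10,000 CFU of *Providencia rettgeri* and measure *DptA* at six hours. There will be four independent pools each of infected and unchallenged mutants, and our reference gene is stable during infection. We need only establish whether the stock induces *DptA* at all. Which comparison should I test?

A shifting reference gene could mimic induction, but yours is stable.

A heavy challenge in an inhibitor mutant does bring to mind readouts that flatten at the top and conceal excess. In this infection Diptericins can miss overactivation that *Attacin D* reveals, probably because they are already maximal. Stimulus-dependent Toll input can likewise hide Relish-only repressors. Experience is mixed across labs, so anyone measuring excess should check for both.

Those problems affect whether a mutant appears to exceed infected wild type. You are asking whether infection raises the transcript, and an induction that reaches its ceiling still counts as yes.

Keep *DptA*. Compare ΔCt between infected and unchallenged mutants with Welch's t-test, treating each pool as one replicate, and report the fold induction with its confidence interval.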